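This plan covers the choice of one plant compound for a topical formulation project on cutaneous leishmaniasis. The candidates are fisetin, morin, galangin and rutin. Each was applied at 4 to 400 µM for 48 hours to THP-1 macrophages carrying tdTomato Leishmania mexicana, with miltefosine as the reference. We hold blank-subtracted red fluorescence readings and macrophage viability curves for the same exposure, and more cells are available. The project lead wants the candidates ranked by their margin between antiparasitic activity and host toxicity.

Three of the four candidates are flavonol aglycones, and they were dosed well into the range where such compounds can add light to a red channel. From tens of micromolar, fisetin, morin and galangin can produce background in macrophages that persists despite washes and blanks. This inflates or erases the IC50. Because that value is the denominator of selectivity, ranking from the present readings could favor a compound merely because it adds no light. The ranking will wait for parasite counts.

1. Confirm the endpoint with an untreated time course, since reporter signal can fade after the second day of infection.
2. Infect and treat chamber slides and plates together, including all candidates, vehicle and miltefosine.
3. Fix the slides, apply Giemsa stain and count amastigotes in 200–500 macrophages per culture with an oil objective.
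4. Compute the infection index as percent infected × mean amastigotes per infected macrophage. Convert it to inhibition with 100 × (1 − treated index/vehicle index), and fit by nonlinear regression. These fits supply the three aglycone IC50s.
5. On the plates, include treated, washed, uninfected macrophages at every concentration. Flag any dose where their background exceeds vehicle variation or where infected signal increases with dose. Known thresholds rest on little evidence, so we will use our own.
6. At unflagged doses, compute 100 × (1 − treated signal/vehicle signal) from background-corrected values. Fit only if these doses span 50% inhibition, and otherwise use the counts. Rutin, a glycoside, is likely to pass, but must be checked.
7. Verify that both readouts agree for miltefosine. This tests the reporter without clearing any candidate.
8. Fit each CC50 from viability data of matching exposure, and rank by CC50/IC50.

A ratio near or below one may mean that parasites disappear because their host cells are damaged. If every candidate falls there, we will recommend none.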